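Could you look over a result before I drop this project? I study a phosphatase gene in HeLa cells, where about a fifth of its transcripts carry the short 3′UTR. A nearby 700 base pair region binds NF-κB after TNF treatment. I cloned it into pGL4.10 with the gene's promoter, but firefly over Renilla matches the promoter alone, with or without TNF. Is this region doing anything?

It may be improving transcript cleavage, which can increase mature mRNA without extra transcription. Your vector's SV40 polyadenylation site is too efficient to reveal that. Make two more plasmids by exchanging SV40 completely for roughly 100 base pairs around your proximal site, then transfect all four at equal molarity. Divide the enhancer's fold effect with the proximal site by its fold effect with SV40. If that quotient and the proximal fold effect both exceed one, suspect processing. Few examples are established, so also delete the region and measure endogenous isoforms and total mRNA, with and without TNF.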